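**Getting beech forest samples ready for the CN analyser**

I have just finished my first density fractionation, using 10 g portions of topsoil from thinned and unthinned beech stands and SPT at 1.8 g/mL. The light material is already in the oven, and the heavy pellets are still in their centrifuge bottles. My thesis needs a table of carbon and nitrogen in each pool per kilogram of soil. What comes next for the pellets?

**Best answer:** Draw off the SPT, then dry them at about 50 °C without rinsing. They are now full of sodium, so fresh water would carry organic matter away. Expect three rinses to cost something like 10% of your soil's carbon, unevenly between samples.

Weigh each crusty pellet and homogenise all of it. Your table entry is the analyser's g/kg value times that weight, salt and all, divided by your starting dry soil weight.

Do run some SPT powder too, as it must be essentially free of C and N. Ordinary grades can inflate nitrogen badly, in which case repeat with low-nitrogen SPT.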